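Polymer coatings on hydrogel implants are meant to stop the body from walling them off. Very short water-attracting chains can do this well. Grow them into a thick layer, however, and scarring can be worse than on an uncoated implant, probably because the surface has become rough.

A similar reversal troubles DNA repair assays in frog egg extract. Directing a strand-nicking Cas9 to several neighboring sites supplies more broken molecules than one site does, but can suppress the repair being studied, probably because the protein lingers there. In each case the immediate effect grows while the useful result shrinks.

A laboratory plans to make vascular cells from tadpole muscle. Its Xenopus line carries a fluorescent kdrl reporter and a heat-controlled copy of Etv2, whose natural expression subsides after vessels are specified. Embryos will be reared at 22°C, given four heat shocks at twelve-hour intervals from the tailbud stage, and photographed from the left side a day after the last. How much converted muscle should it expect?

This design maximizes something intermediate, the supply of a factor, and the final yield need not follow. Accumulated Etv2 is the counterpart of polymer thickness or DNA breakage, while healthy converted cells are the result that counts. There may be far fewer than hoped, inviting the mistaken verdict that frog muscle resists Etv2.

Repeated induction can extinguish even a reporter of the factor's own target. Zebrafish show robust ectopic kdrl:GFP after one shock and almost none after four at this spacing. Human cultures, for unknown reasons, can convert with ETV2 on for days, so the frog's response must be checked. The laboratory should run one, two and four pulses, starting and imaging at the same ages, with equally heated siblings lacking inducible Etv2. It should add sustained induction with and without withdrawal where feasible, and score native vessels and edema alongside fluorescent muscle.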